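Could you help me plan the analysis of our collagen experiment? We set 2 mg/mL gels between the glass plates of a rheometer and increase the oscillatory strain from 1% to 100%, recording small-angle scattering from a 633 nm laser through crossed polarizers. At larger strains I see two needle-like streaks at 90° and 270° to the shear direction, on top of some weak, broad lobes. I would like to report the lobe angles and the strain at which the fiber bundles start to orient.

A scattering image contains light from everything the beam crosses, including the plates and optics. These can produce narrow streaks just where oriented bundles would, and crossed polarizers do not guarantee their removal. Seeing yours only at large strain is not decisive, because plate excursion and gel birefringence also change with strain. I would proceed as follows.

1. Remove the gel and take blanks with your original beam position, polarizer settings, exposure, and gain.
2. Turn the lower plate through several positions around a full circle, taking a blank at each. Do likewise with the upper plate if possible. Give this the most care, since one blank tests only one patch of glass. How often instruments have this problem is not established, so you need to test yours.
3. If you find streaks, clean the optics or choose a clear position, then measure a fresh gel.
4. Exclude any remaining artifact sectors as missing data. Set their widths from the blanks and hold them constant across strains. Subtracting a single blank will not reliably remove something that changes with plate angle.
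5. Convert each pixel's distance r from the beam center to θ = arctan(r/L), with L the gel-to-screen distance, and then to q = (4π/λ)sin(θ/2), with λ = 633 nm. Plot intensity against azimuth in one fixed q band that avoids the beam stop and resolves the lobes.
6. Quote angles only where every peak is reproducible, opposite peaks are about 180° apart, and slightly different masks give the same answer. List obscured lobes as unresolved, since they may still exist.
7. Name the artifacts, blanks, and excluded sectors in your caption.

If the streaks appear in no blank, persist after cleaning and reloading, and respond reproducibly to strain, leave them in. You can then report an onset of micron-scale orientation, adding birefringence or X-ray measurements to support any claim about fibril alignment.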